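A platelet biologist would naturally assume that a cell which spreads normally also pulls normally. Yet mild inhibition of the motor protein myosin can halve the pulling force while leaving shape almost untouched, probably because a little myosin activity builds a normal-looking skeleton. Any structure that can be completed with capacity to spare says little about how much capacity remains.

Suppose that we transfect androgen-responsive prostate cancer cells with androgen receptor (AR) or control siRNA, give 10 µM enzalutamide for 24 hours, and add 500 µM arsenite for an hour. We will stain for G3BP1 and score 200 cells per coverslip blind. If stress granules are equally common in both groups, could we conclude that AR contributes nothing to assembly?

Here too, a finished structure is standing in for the process that builds it. Granules correspond to the spread platelet, and AR's support to myosin activity. Strong stress probably overrides that support, so equal counts could lead us to dismiss a real contribution. Platelets call for finer imaging, but these cells need a gentler stimulus and a time course.

Enzalutamide sensitizes them to about 20 µM arsenite, which induces no granules alone. Under that combination AR knockdown delays assembly, an effect lost above about 100 µM.

1. Try 0, 10, 20, 50 and 100 µM arsenite for 60 minutes in control-siRNA cells, with and without enzalutamide.
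2. Choose the lowest dose giving clear granules with the drug and only background without it.
3. Compare knockdown and control under the combination at 30, 60 and 75 minutes.
4. Report an early gap that closes around 75 minutes as delayed assembly.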